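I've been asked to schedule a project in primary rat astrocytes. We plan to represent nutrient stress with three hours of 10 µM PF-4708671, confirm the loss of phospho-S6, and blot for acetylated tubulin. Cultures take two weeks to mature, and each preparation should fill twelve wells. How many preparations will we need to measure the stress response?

Any number I give assumes that blocking one activity leaves the rest of the protein as stress would leave it. But functions share parts, and an intervention aimed at one often catches another. HIV integrase mutations meant to stop RNA binding also stop binding to the host protein INI1, so their effects can't be pinned on RNA.

What else does my intervention touch? Stress lowers both S6K1 activity and its Thr389 phosphorylation, whereas this drug blocks activity and raises Thr389 phosphorylation. In PC3 prostate cancer cells it lowers acetylation, possibly by removing a dephosphorylated form with a non-catalytic job. For astrocytes that's only a suspicion, but I could end up carefully replicating a response of the wrong sign.

I won't treat the drug as stress, then. The first preparation goes to vehicle, drug and actual starvation, blotted for phospho-Thr389, phospho-S6 and acetylated tubulin, each against its total protein. If the suspicion holds, both treatments should lower phospho-S6 but disagree on the other two. I'll repeat starvation in independent preparations and set the final number from that variation.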